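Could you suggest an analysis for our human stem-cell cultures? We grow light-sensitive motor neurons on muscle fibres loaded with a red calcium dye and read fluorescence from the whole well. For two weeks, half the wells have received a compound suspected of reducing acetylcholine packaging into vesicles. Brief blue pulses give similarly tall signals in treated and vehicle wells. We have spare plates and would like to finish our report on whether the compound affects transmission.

Use the spare plates to test endurance before concluding anything. In worms, severely impaired vesicle filling can leave muscle calcium peaks intact, probably through increased muscle excitability, while making responses fade sooner.

Take a baseline, illuminate for about 120 seconds, and correct for the light offset. Express each well's ΔF as a fraction of its own maximum, then compare late averages, starting with 90–120 seconds. Lower values in treated wells suggest fatigue.

Whether this carries over to human cultures is uncertain, so first set and fix the window using vehicle and a known loading inhibitor, such as vesamicol.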